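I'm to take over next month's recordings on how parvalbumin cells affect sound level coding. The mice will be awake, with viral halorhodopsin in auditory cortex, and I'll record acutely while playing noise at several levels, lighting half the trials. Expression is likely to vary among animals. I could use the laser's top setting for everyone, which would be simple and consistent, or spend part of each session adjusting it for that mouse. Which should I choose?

One setting would only standardize brightness. With variable expression, the silencing would still differ.

The top setting worries me for another reason. Strong halorhodopsin suppression of these cortical interneurons can take away sound responses and leave firing lastingly bursty. Both of my rate-level curves would then describe altered cortex, and comparing them wouldn't tell me. That's just one lab's observation, without numbers, and labs don't all find the same thing, so I need my own check.

I'll collect silence and a reference noise series before opening the shutter. Then I'll creep up from dim with brief pulses and no sound, stopping when spontaneous firing plainly rises. I'll accept 25–100% extra firing, remembering that this isn't a guarantee against harm. After calibration and at the end, I'll see whether unlit rate, bursting and noise responses match the reference. A lasting mismatch means dropping the later data and trying less light in a fresh mouse.

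What if gentle light leaves the curves unchanged? With the baseline intact, I can step up and recheck. I'll adjust for each mouse, starting from the bottom.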